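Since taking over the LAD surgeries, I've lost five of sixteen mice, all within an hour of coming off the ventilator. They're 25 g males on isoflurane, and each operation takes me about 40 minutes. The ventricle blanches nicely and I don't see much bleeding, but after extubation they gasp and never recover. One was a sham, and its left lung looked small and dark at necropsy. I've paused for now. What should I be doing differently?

My best bet is residual pneumothorax with an unexpanded left lung, especially given that necropsy in a sham. Ventilate at about 0.2 mL and 130 breaths per minute with 2 to 3 cm of water PEEP. Before closing, block the outflow for two or three breaths and watch the lung turn pink and fill. Close the ribs and muscle around a soft 22 to 24 gauge catheter, aspirate gently, and withdraw it as you tighten the last stitch.

Next most likely is lung injury from the retractor or needle. Shield the lung with moist gauze, and inflate it under warm saline before closing. Persistent bubbles mean a tear.

The third possibility is extubating a cold, deeply anesthetized mouse. Maintain 37°C, give analgesia beforehand, and continue ventilating with isoflurane off until it breathes strongly and responds to a toe pinch. If it gasps, resume ventilation and aspirate the chest, euthanizing if it doesn't promptly improve.

After any further death, open the abdomen first. A diaphragm bulging toward you suggests pneumothorax, while a bloody or swollen trachea points to intubation trauma.

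Before restarting, practice closure on cadavers, then do two or three nonrecovery shams with your vet or the previous surgeon watching. Confirm that each breathes unaided under anesthesia with its chest closed.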